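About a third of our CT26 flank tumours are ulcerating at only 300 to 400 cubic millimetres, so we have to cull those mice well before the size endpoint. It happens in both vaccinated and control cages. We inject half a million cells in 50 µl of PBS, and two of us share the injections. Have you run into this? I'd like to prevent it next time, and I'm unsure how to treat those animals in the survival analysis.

Early ulceration is a familiar problem with CT26, and my first suspect is shallow injection, which seeds cells in the dermis. Tally ulceration by injector, and check whether young tumours are fixed in the skin or the skin slides over them.

For next time:

- Standardise placement under brief isoflurane. Tent the skin, advance a 27G needle 5 to 10 mm and check that the tip moves freely. A tight, pale bleb means you're intradermal. Pause before withdrawing, and balance injectors across groups.
- Try 1 to 2 × 10^5 cells in 100 µl, since fast growth promotes necrosis. Pilot five mice per injector.
- Limit skin damage by clipping a day ahead, avoiding depilatory cream and separating fighters.

For the analysis, don't drop these mice or simply censor them, because ulceration may be related to growth or treatment response. Unless you prespecified otherwise, count culls for either size or ulceration as events, and call the outcome time to humane endpoint. Report the reasons by group, then repeat the analysis with ulceration censored as a sensitivity check. If the two disagree, say so and lean on growth rates from a mixed model of log volume.

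If ulceration persists, ask your vet whether small, dry scabs could be monitored under an amended scoring scheme.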